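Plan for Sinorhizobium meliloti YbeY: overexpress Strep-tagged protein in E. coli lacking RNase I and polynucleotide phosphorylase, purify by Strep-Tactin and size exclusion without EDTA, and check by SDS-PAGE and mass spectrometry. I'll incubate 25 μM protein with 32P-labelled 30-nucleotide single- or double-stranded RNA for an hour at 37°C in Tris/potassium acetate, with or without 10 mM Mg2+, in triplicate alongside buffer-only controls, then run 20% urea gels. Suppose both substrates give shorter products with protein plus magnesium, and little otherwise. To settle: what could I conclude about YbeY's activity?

Assigning an activity to the main band on a gel works well for efficient enzymes assayed at nanomolar concentrations, where impurities are diluted away. Your assay lacks that protection. At 25 μM YbeY, a 0.01% molar contaminant is present at 2.5 nM, enough for an efficient ribonuclease to cut trace labelled RNA in an hour. SDS-PAGE would miss it, and routine mass spectrometry could too.

Your host still contains RNase III, which cleaves duplexes, and RNases E, II and R, which attack single-stranded RNA. All use magnesium, so metal dependence does not distinguish them from YbeY. Two purification steps reduce carryover, but hardly guarantee that level of purity, and buffer controls contain no host material. Contamination is thus a serious competing explanation.

You could conclude that the preparation contains magnesium-dependent ribonuclease activity against both substrates, but not yet that YbeY is responsible. Purify an active-site mutant, such as a substitution in the conserved histidine motif, identically, confirm that it folds, and assay it alongside an empty-vector mock preparation. Also check whether activity tracks YbeY across the size-exclusion fractions. Loss of cleavage with the mutant would support assigning it to YbeY, whereas unchanged cleavage would point to a host enzyme.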